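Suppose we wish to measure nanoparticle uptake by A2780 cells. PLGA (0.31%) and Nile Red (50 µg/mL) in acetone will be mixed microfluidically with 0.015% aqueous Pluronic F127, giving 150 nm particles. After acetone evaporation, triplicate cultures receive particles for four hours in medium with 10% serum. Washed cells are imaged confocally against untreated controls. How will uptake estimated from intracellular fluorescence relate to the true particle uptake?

The microscope detects Nile Red, so fluorescence measures particle uptake only if the dye stays with the particles. Here it is physically trapped, at about 1.6% of the polymer mass, with no covalent attachment. In a 150 nm particle, no dye molecule is more than 75 nm from the surface, and some will sit at the surface itself.

Poor water solubility may keep much of the dye in place in the stock, but 10% serum supplies albumin and lipoproteins that readily accept it. Four hours is ample for substantial transfer to these carriers, and dye can also pass directly into membranes that the particles touch. With no purification step, any unencapsulated dye is added as well.

Once released, Nile Red crosses membranes within minutes and fluoresces brightly in lipid droplets and internal membranes. Stained droplets can even resemble endosomes full of particles. Washing does not remove this signal, confocal sectioning confirms only that the dye is inside, and untreated controls account only for autofluorescence.

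A better design would use PLGA with a covalently attached fluorophore, purified of free dye. A matched free Nile Red control and a 4 °C incubation, which suppresses endocytosis, would help to reveal dye transfer in the present preparation.

As planned, intracellular fluorescence will overestimate particle uptake, probably substantially, and cells could look bright even if very few particles had entered.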